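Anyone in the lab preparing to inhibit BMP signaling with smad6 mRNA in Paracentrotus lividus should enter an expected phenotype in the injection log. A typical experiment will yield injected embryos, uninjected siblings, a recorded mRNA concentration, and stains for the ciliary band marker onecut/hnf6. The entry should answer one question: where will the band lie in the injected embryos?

A quick entry of "dorsal expansion" gets the ventral side wrong at high doses, because in this species abundant Smad6 also suppresses the targets of Nodal, the ventral signal.

1. Predict from the injected concentration. Below about 180 µg/ml, enter dorsal spread, as in BMP knockdown. Above about 220 µg/ml, enter spread throughout the ectoderm, as in Nodal knockdown. The interval between is unresolved, so let the stains decide there.
2. Stain both groups when controls show distinct domains, so that absence means something. Try just after swimming blastula for ventral chordin, mesenchyme blastula onward for dorsal msx, and gastrula for onecut/hnf6.
3. Read chordin first. It responds directly to Nodal, whereas msx is lost when either pathway fails.
4. If chordin is reduced or absent, lower the dose or use a morpholino against the BMP receptor Alk3/6, because the treatment is not selective.
5. If both markers are normal, check the mRNA or raise the dose and restain, because BMP is still active.
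6. If chordin is normal and msx is absent, log the batch as BMP-inhibited and proceed.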